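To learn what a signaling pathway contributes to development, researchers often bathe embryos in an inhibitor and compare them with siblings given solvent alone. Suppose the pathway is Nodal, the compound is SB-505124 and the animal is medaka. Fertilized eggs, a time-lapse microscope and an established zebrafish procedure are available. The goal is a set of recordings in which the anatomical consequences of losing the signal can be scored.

What appears in the final frame depends on whether the embryo withstood treatment, whether the signal was blocked in time, and whether the defects can be seen. The procedure follows from these conditions.

Consider survival first, since everything else depends on it. Treating at four cells works in zebrafish and seems to guarantee a complete block. In medaka, however, exposure before the blastula stage reportedly ends in disintegration. Development must therefore begin without inhibitor. Part the eggs with forceps, retain their chorions, and rear them in 24-well plates at 28 °C in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4.

Next, an inhibitor cannot undo signaling that has already occurred, so gastrulation is too late. Together, the two constraints select stages 10–11, the blastula, at approximately 6–8 hours after fertilization. Because eggs vary in age and pace, go by morphology and withhold those that lag.

The block also requires enough drug. Medaka respond at 7.5 µM, so neither the chorion nor the customary zebrafish dose of 50 µM justifies starting higher. Conservation of solute gives stock volume = final volume × final concentration ÷ stock concentration. A 1 mL well thus receives 0.75 µL of 10 mM stock, which stays in. Controls receive equal solvent.

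Finally, the yolk, oil droplets and filaments mask abnormalities until late segmentation. Recording must extend that far, so acquire frames 5 minutes apart at 28 °C from about hour 8 to hour 45. The expected outcome is an intact embryo with somite loss, severe central nervous system defects and frequently cyclopia.

Since survival and inhibition can fail separately, count them separately. Disintegration confined to treated wells points first to staging. Weak defects call for a revised concentration at the same blastula start.

The early restriction is an unexplained observation from one strain, and these settings are not a demonstrated optimum. With another strain, species or compound, test starting stages and concentrations in combination, keeping a stage that spares the embryos and the smallest dose that consistently produces defects.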